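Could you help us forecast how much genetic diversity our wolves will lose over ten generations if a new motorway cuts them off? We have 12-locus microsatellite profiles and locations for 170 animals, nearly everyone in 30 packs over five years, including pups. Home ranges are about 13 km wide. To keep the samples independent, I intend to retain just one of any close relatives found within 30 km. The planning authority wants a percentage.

A quick forecast from that filtered file could considerably overstate the loss. It depends on effective size (Ne), and removing kin beyond territory scale can cut a sibship estimate by a third or more, although theory suggests a rise. The evidence is narrow, so test this in your data.

1. Set a first-degree relatedness threshold by simulation, and thin those pairs only within about 13 km.
2. Run COLONY's full-likelihood method with a suitable mating system. Repeat at 10, 20 and 30 km, recording sample sizes and comparing equally sized random subsamples.
3. Favour the distance that agrees with Ne = (kN − 1)/(k − 1 + V/k). Here N is the number of territorial adults, while k and V are the mean and variance of territory-winning offspring per completed life. Without those records, use your 30 packs as a rough benchmark.
4. Calculate the fraction of heterozygosity lost as 1 − (1 − 1/(2Ne))^10, assuming isolation and constant size.

An Ne of 30 implies about 15% lost. Mistaking it for 18 would have you reporting about 25%.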